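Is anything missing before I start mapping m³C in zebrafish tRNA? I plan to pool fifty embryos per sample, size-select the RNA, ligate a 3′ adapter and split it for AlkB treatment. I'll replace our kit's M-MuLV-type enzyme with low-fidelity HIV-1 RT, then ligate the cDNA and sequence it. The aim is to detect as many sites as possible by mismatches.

Best answer. Your substitution assumes that a broad tendency predicts behaviour in a special case. Enzymes often defy that assumption, because frequent mistakes on ordinary substrates don't guarantee progress past an unusual one. Swapping in HIV-1 RT could therefore give you more truncated cDNAs, and lose the marginal sites that you hoped to gain.

At least one M-MuLV derivative, ProtoScript II, traverses m³C with abundant misincorporation. It halts less than HIV-1 RT, and slightly exceeds both that enzyme and the m¹A-evolved RT-1306 in mutations. No mechanism is established, and the ranking may depend on sequence and buffer, so treat it as a good bet for zebrafish.

Use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C plus 16 hours at 35 °C. Run one pool first, and proceed if serine and threonine tRNAs show AlkB-sensitive C-to-T changes at position 32.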